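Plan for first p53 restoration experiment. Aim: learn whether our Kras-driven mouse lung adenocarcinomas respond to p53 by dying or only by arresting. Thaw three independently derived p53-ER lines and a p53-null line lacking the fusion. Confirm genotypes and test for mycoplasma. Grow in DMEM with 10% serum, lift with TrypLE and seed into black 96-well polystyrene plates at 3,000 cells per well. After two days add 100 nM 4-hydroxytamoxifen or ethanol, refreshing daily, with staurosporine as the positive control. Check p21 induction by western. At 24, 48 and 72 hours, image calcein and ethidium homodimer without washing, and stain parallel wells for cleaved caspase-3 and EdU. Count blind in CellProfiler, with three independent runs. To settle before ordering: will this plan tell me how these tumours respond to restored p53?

Suppose all three lines induce p21, stop incorporating EdU and remain alive, while staurosporine kills them efficiently. That would look like a clean demonstration of arrest, so it is worth asking how it could still misdescribe the tumours.

Missed death in the wells is unlikely. Imaging without washing retains detached cells, cleaved caspase-3 provides a second readout, and three time points cover a reasonable window. Drug toxicity is addressed by the line lacking the fusion, and p21 induction shows that the switch works. Crowding could reduce EdU labelling by day five, but it would be apparent in the images and ethanol wells.

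The larger gap lies between the tumour and the plate. Whether p53 causes arrest or death depends on oncogenic signal strength, accompanying stress and available survival signals. Serum-rich medium, abundant glucose and rigid plastic alter all of these. Deriving lines also selects cells that thrive in culture, probably favouring advanced clones, whereas the lung contains lesions of different grades that may respond differently. Three independent lines share this selection, so their agreement cannot exclude it. Moreover, cells that merely arrest in a dish may be cleared by immune cells in a mouse, turning arrest into regression. Staurosporine proves only that the cells can die and that the assay detects it.

The plan should reliably describe these lines in culture, but there is a substantial risk that it gives the wrong answer about the tumours, and the direction cannot be confidently predicted. One addition is needed before drawing that conclusion: restore p53 with tamoxifen in established lung tumours in immunocompetent mice, preferably in the original model, or otherwise in compatible orthotopic grafts. Compare them with vehicle-treated and fusion-negative tumours, scoring cleaved caspase-3, proliferation and burden by grade at roughly one, three and seven days. The plate experiment is worth ordering as a preliminary step, with the answer about tumour fate resting on the tissue.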